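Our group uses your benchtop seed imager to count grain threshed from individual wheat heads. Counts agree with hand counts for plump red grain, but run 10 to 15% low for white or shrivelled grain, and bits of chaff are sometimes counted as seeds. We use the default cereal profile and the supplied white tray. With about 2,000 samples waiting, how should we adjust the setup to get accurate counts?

The white tray is the most likely cause. Pale grain has too little contrast against it, while shrivelled grain probably also falls below the default profile's minimum size. I would change the background first, then adjust the filters.

1. Use a matt black or dark blue tray, or line the existing one with matt card. Retake any background calibration, check that detection is set for light objects on a dark ground, and fix the exposure so that white grain is not washed out.

2. Copy the cereal profile and adjust the threshold until the outlines follow whole grains of both colours. In the detection overlay, missing or fragmented outlines suggest poor contrast, whereas complete but rejected objects point to the size or shape filters.

3. Image about 100 of your smallest acceptable grains, then chaff alone. Set the minimum area roughly 20% below that of the smallest grain, and use width and shape limits, where available, to exclude awns and glumes. Decide now how broken grains should be counted.

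4. Remove loose chaff with gentle blowing, checking the discard for light grain. Glumes and shrivelled seeds overlap in size, so filters alone will not separate them completely.

5. Spread the grain in one layer, clear of the rim, and tap apart touching seeds, which can be counted as one.

6. Validate on 30 to 40 fresh, hand-counted samples covering red, white and shrivelled grain. A reasonable target is agreement within one or two seeds per head, with no consistent bias in any class. Inspect the overlays too, because counted chaff can cancel out missed grain.

Then lock the settings, save every image and hand-check one sample in 50. If shrivelled samples still fail, give them their own profile or correct their overlays by eye. Avoid a blanket 10 to 15% correction, since the error depends on each sample's mix of grain.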